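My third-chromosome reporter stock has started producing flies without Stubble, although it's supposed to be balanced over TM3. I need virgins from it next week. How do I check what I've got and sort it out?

They're most likely reporter homozygotes, which is normal if the insertion is viable. Contamination is less likely.

1. Check that your TM3 carries Sb, as some versions carry only Ser.
2. Score about 20 non-Stubble flies for the reporter or its eye marker. Homozygotes should all have it, often with darker eyes if it's mini-white. Unmarked flies suggest contamination.
3. If unsure, cross several males singly to w1118 virgins. Homozygotes transmit the reporter to all offspring, which you can score in about ten days at 25°C.

Collect virgins from existing vials meanwhile, keeping Stubble and non-Stubble separate at 18°C. Homozygotes are fine for your cross. If the stock is contaminated, use a backup, or rebalance from single reporter-positive males crossed to fresh balancer virgins.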